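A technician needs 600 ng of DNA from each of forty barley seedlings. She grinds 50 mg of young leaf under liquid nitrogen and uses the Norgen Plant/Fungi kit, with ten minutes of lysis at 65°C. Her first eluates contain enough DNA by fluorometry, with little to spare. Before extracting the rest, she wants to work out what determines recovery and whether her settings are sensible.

Keep the 65°C incubation. The reason follows from writing the recovered mass as

Y = M × R × B × E,

where M is the DNA in the tissue, and R, B and E are the fractions released, bound and eluted. For equal portions of one powder, M cancels. Assuming equal elution efficiency,

Y(cool) / Y(hot) = [R(cool) / R(hot)] × [B(cool) / B(hot)].

Cooling therefore pays only when improved binding outweighs any lost release. With this CTAB kit, the balance favors room temperature in young eudicot crop leaves such as squash, possibly because heat dissolves mucilage that hinders binding.

Barley, however, is a grass. There the expected ratio is below one, and dropping the heat could cost about a quarter of the DNA. Evidence across grasses is thin, but it gives her no reason to gamble a small margin. She could check by extracting split spare powders at both temperatures.

She should grind finely, heat for ten minutes and finish as directed. For each seedling, she then multiplies fluorometric concentration by eluate volume and confirms that it reaches 600 ng.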